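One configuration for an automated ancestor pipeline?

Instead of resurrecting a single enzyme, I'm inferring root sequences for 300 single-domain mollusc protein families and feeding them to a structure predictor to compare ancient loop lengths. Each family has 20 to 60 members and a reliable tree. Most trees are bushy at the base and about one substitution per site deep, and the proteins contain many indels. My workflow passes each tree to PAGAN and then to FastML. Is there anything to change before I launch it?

Families like these arise when lineages separate quickly and then spend ages gaining and losing residues independently. Aligners may respond by spreading equivalent residues over several columns. That seems to hurt ancestors more than overpacking columns does, and could give you falsely long ancient loops.

Change the PAGAN stage. Supplying even the true tree can worsen its roots while improving most shallower ancestors, and Clustal Omega does likewise. Running hundreds of families will not cancel a shared bias.

Make `mafft --localpair --maxiterate 1000` your default, as L-INS-i generally recovers such roots better. Add a parallel PRANK run with each family's tree, which does help that program. Send both alignments, untrimmed, to FastML with the reliable tree, selecting marginal reconstruction and likelihood-based indels. Have the script flag loops where the roots disagree, along with roots much longer than their descendants.

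Support for this is limited to simulated proteins, so simulate on a few representative trees and check root recovery yourself. Set aside indel-rich families near two substitutions per site, where every aligner is likely to fail.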